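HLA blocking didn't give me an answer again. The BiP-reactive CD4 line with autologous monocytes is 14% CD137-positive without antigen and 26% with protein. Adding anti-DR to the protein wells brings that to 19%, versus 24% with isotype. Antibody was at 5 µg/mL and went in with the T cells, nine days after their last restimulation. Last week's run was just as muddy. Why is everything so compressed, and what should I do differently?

Your main problem is the 14% background, which leaves only a 12-point window. The line may well still be activated at day nine, but monocytes also make BiP and may already present your epitope. Anti-DR took the response from roughly 10 points above background to 5, which could be real inhibition, but without antibody in the no-antigen wells you can't tell whether it reduced the response to added BiP or the background.

Rest the cells until day 12 to 14, with little or no IL-2 for the last two days, and check CD137 before setting up. I would want it below about 5%. Compare T cells alone with T cells plus unloaded monocytes. If they are high alone, they need more rest. If monocytes raise the signal, try human AB or autologous serum, since the line may react to serum proteins, particularly if it was grown in FCS.

The block is also probably too weak and too late. Load monocytes with protein for four hours or overnight, wash, and add azide-free L243 at 10 to 20 µg/mL for 30 to 60 minutes before the T cells, leaving it in throughout. Use an antigen dose giving about half to two-thirds of the maximum response, because saturating stimulation is hard to block.

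For the next run, use about 50,000 T cells and 25,000 to 50,000 monocytes per well, and read live CD4 cells at 20 to 24 hours. Test no antibody, isotype and anti-DR in triplicate, each with and without antigen. Add anti-DP and anti-DQ if cells allow, since a mixed line may be only partly DR-restricted. Calculate inhibition after subtracting each antibody's own background, and include a similarly produced irrelevant protein if your BiP is bacterial.

If the background survives resting and the serum change but falls with anti-DR, it could be genuine recognition of endogenous BiP. Keep the line and try T cell-depleted PBMCs, which may be quieter. Blockade doesn't identify the peptide, so claiming that source would take BiP knockdown in the presenting cells.

If the window stays narrow despite a low background, the specific cells are probably a minority. Sort the CD137-positive cells after BiP stimulation, expand or clone them, and map restriction with partially matched or single-allele presenting cells.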